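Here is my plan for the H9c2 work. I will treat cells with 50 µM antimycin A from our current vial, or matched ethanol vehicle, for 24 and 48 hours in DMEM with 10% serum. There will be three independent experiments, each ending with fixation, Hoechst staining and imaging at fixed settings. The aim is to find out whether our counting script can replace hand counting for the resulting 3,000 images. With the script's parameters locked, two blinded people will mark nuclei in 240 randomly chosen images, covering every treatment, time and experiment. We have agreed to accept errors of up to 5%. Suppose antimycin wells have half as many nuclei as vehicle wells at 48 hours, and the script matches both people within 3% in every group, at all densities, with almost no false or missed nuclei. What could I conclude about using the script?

Your hardest images are likely to be at the two extremes. Crowded vehicle wells can make a script merge neighbouring nuclei, while antimycin can produce small, bright or fragmented nuclei that it splits or overlooks. Either error could distort the treatment difference while leaving a respectable overall average. But you have agreement within 3% in every group and at all densities. With almost no false or missed nuclei, that agreement cannot be coming from large errors that cancel.

The comparison itself is also fair. Locking the parameters prevents tuning to the answers, and two blinded people make it unlikely that you have merely matched one person's habits. Your 240 images were chosen randomly and cover every treatment, time and experiment, so they represent the set you want counted. A rare bad field could escape that sample, but it would have little influence on the group totals.

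Some cells will probably detach during treatment or wash away at fixation, so the halved count could reflect death, detachment or slower division. That matters when you interpret the biology. It does not affect this decision, because the script and the people see the same images, and a missing cell is equally absent for both. Likewise, the potency of your current vial would matter for a claim about what 50 µM antimycin does. Here you only need the script to handle the images that this vial produced, and you have tested it on those directly.

Could the remaining error matter? Even if the two groups were off by 3% in opposite directions, a true ratio of 0.50 would read between about 0.47 and 0.53. The counting error is inside your agreed 5% limit and small beside the difference you are measuring.

You can confidently conclude that the script can replace hand counting for these 3,000 images, under this staining and these imaging settings. More manual counting would add very little, so go ahead and run it on the full set with the parameters unchanged.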